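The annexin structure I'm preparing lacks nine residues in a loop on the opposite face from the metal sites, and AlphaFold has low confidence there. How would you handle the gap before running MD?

I'd build the loop and let it stay flexible. Nine residues is within reach of routine loop modelling, and on the opposite face its exact conformation is unlikely to affect local metal binding. Missing density together with low AlphaFold confidence suggests it really is mobile, so you only need a plausible starting point.

First check that those residues were present in the experimental construct, and whether another structure of the same annexin or a close homologue resolves them. If so, use that as your template. Otherwise, generate 50 to 100 loops in MODELLER, allowing only the gap and one or two residues on either side to move, so the metal sites keep their experimental coordinates. Rank them by DOPE score and keep three different, clash-free conformations. Grafting the AlphaFold loop is a reasonable shortcut if its flanking residues superimpose well.

Inspect the joins, and look for accidental cis peptide bonds and inverted chirality, which ordinary MD won't repair. Also confirm that the metal ions, their coordinating waters and your residue numbering survived, because modelling tools can silently drop or change them.

After solvating and minimising, equilibrate for about a nanosecond with the experimentally resolved heavy atoms restrained at 1,000 kJ/mol/nm², leaving the loop and its anchors free. Give the loop another 5 to 10 ns while gradually releasing the restraints. Start each production replica from a different loop model, which tests the choice at no extra cost. If metal coordination and core RMSD agree across them, carry on, and state in the methods that the loop was modelled. Exclude it from alignments so that its motion doesn't look like instability.

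The loop deserves more sampling if you're studying interdomain hinge motion, N-terminal regulation or partner binding, since those can involve the concave face. For short runs with a restrained backbone, you could instead leave the gap and cap both ends with neutral groups, making sure the topology has no bond across it.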